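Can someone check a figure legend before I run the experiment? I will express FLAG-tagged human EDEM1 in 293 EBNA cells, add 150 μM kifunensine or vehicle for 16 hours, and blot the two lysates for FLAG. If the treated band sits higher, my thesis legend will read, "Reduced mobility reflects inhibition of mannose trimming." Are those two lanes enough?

No, you need four. Under those conditions, tagged EDEM1 from treated cells runs more slowly than its control even after its N-glycans are removed. Retained mannose may contribute to your shift, but your legend would miss another change in the protein.

Denature both lysates and incubate each with and without PNGase F, following the supplier's protocol. Load everything on one gel, putting the two digests next to each other with similar amounts of EDEM1. If they are still separated, digest again for longer or with more enzyme to check that the reaction was complete.

Nobody knows what causes the leftover shift. EDEM1 loses its signal sequence slowly, and the drug may delay that further, but a modification that PNGase F cannot remove is also possible. Band position cannot distinguish these, so leave the signal sequence out of the legend unless you have direct evidence.

Should your digested bands co-migrate, assign the shift to N-glycans. Should they stay apart, write, "The shift persists after deglycosylation and is not explained by N-glycan mannose alone."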